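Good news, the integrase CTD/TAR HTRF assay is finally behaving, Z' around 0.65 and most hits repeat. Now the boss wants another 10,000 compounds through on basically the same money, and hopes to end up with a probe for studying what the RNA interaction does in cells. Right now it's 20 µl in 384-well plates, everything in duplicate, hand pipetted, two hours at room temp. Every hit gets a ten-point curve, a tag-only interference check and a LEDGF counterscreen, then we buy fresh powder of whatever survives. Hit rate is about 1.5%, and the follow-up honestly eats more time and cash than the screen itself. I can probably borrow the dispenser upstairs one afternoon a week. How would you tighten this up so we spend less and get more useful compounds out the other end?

Screen in singlicate and move the counterscreens ahead of the curves. A Z' of 0.65 supports that, and dispensing 10 µl into low-volume plates cuts primary reagent use by about 75%. Check that Z' stays above 0.5, otherwise keep 20 µl. Allow three or four afternoons for the 32 plates.

Retest the expected 150 hits in duplicate at one concentration, alongside the tag-only and LEDGF assays. Use the raw donor readings to flag optical interference for free. Add a TAR dye-displacement test, because RNA binders can pass both counterscreens, and 0.01% Tween if you have no detergent.

Run curves on the best 20 to 30, testing CTD binding to INI1/SMARCB1 (residues 183 to 304) in parallel. INI1 needs the same CTD residues as TAR, while LEDGF binds elsewhere. Favour any hits that spare INI1, since blocking both won't let you attribute cellular effects to RNA alone.

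Then buy five to ten across different chemical series. Spend the savings on direct binding, full-length integrase activity, permeability and toxicity, which determine whether you have a cellular probe.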